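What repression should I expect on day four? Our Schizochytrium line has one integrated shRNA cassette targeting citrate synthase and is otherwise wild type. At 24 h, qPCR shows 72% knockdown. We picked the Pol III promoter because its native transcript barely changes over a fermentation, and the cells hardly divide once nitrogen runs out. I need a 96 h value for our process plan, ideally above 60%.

Plan on roughly 52–60%, so you may well miss your goal. Integrated shRNAs lose effect as a Schizochytrium culture gets older. A flat native transcript does not guarantee flat silencing, and you cannot rely on slow division to preserve it.

1. Check for RNA-dependent RNA polymerase (RdRP), which amplifies the silencing signal. This host lacks it and you have not introduced one, so expect a decline. The missing enzyme is a plausible explanation, though it is not proven.

2. Lower your central estimate, which is the most important change to your plan. Supplying an RdRP improves 96 h knockdown by around 20%, and that serves as a stand-in for the loss. Read as percentage points, it gives K(96) ≈ 0.72 − 0.20 = 0.52. Read as a relative gain, it gives K(96) ≈ 0.72/1.2 = 0.60.

3. Mark the figure as an estimate and try losses of 5–35 points, which for you means 37–67% knockdown. That range is a judgement call. The direction is more certain than the amount, and some constructs lose little. If your plan uses a flux model, allow citrate synthase capacity to climb with time.

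4. Your threshold falls inside that range, so get a late measurement. Collect RNA from three independent transformants and the parent at about 24, 60 and 96 h. Compute K(t) = 1 − R_shRNA(t)/R_parent(t), with R being normalised target abundance.

5. If repression must last, run the same construct with and without an added RdRP, such as the fission yeast enzyme, over the entire fermentation. The RdRP strain needs its own time course, because the discount above does not carry over to it.

6. To tune the depth, combine several promoter strengths with several target positions. Promoter strength usually offers the wider range. Choose the winner using production-phase samples.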